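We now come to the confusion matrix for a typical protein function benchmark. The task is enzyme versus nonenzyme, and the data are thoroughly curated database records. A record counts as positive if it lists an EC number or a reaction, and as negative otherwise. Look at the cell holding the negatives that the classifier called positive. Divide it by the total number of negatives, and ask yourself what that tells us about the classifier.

That ratio mixes real mistakes with correct detections, because some records mention catalysis only in other fields. It equals (1 − c)f + cs, where c is the share of negatives that are enzymes, s is how often those get flagged, and f is the true false-positive rate. So, blind to predictions, use names, families and Gene Ontology terms to class every negative as enzyme, likely enzyme, uncertain or supported nonenzyme. Compare positive calls across these classes. Approximate f from the supported nonenzymes, then again including the uncertain, which may be harder.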